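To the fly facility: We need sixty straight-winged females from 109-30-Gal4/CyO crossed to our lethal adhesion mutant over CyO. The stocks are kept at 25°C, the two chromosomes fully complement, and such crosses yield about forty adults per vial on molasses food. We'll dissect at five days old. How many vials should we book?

Any estimate depends on whether the tool chromosome is harmless in this combination. An insertion that damages an essential gene can eliminate a whole class of offspring when the other parent supplies no working copy. Your driver does count as a mutant chromosome: it is inserted in *sickie* (*sick*), and with lethal sick^NP0608 the straight-winged share drops from a third to roughly nothing.

That loss requires failed complementation, and your chromosomes complement fully, so ordinary ratios hold. One third of the adults should have straight wings, and half of those will be female. You therefore need 360 adults. Book nine vials, which will give sixty suitable females on average.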